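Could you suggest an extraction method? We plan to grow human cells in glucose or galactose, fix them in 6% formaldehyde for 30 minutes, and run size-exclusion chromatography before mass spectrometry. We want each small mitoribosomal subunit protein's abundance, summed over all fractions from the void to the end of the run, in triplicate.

Dissolving fixed cells takes a strong detergent, and harsh extraction separates partners that aren't firmly joined. Even washing a captured myosin motor can lose its partner calmodulin, probably because it lets go quickly. After your fixation, SDS should leave small mitoribosomal subunit proteins as monomers, probably for lack of crosslinks. Anyone inferring assembly from elution would need to verify crosslinking in the mitochondrial matrix first.

You, however, are adding up every fraction. A released protein elutes later and still enters the same total, so you need no such control. Extract in 4% SDS at no more than 37 °C, separate in 0.2% SDS, reverse the crosslinks at 95 °C, and sum as planned.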